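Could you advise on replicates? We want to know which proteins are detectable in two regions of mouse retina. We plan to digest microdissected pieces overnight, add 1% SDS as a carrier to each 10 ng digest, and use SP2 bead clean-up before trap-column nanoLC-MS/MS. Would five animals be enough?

Before counting animals, consider how much additive accompanies so little analyte. Material entering a measurement alongside its target can obscure it in every replicate. DNA repair enzymes look feeble in crude extract, for instance, probably because neighbouring proteins occupy their substrate.

Your detergent may similarly make retinal proteins seem absent. With plant peptides, 5% SDS is workable at 250 ng, whereas 1% at 10 ng forfeits around three quarters of identifications, probably through residue. Extra mice wouldn't repair that.

Replace it with mixed-length polyethylene glycol (sizes 200 to 8000), added before SP2, which can outweigh the handling losses. Retina needs a pilot, so run 0, 0.01 and 0.1% beside unprocessed clean digest in triplicate. Adopt the lowest concentration giving the full gain, then set animal numbers from the between-mouse variation under that preparation.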